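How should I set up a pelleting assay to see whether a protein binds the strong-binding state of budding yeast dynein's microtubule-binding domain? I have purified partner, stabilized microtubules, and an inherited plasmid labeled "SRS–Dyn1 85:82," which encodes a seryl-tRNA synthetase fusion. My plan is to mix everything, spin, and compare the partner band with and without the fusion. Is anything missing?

Sequence the plasmid first, because that label has been used for different fragments. Dyn1 3019–3309 has its stalk helices in the 85:82 alignment. Dyn1 3015–3309, just four residues longer, behaves as the weak 89:82 alignment. It can recruit less partner even when equally much is bound to microtubules, so a faint band could conceal a real interaction.

1. Make a strong-binding construct. One choice is to graft the globular domain, 3097–3220, directly between 23 residues of the outgoing SRS helix and 29 residues of the return helix, in the established mouse fusion vector. Leave out flexible linkers. The other choice, needed for partners that touch the stalk, is 3019–3309 with K3077C and A3250C joined by a disulfide. Correct boundaries alone do not give full strong binding, so form the bond and avoid reducing agents.

2. Express at 16 °C. Purify at pH 8.0, which allows more concentrated protein than pH 7.2.

3. Pellet the fusion across a range of excess polymerized tubulin concentrations, T, and fit fraction bound = Bmax × T/(Kd + T). Expect about 1 µM for the graft. Include 3015–3309 as a reference, since its roughly ninefold lower affinity rests on limited evidence.

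4. Spin the partner with microtubules alone. If it binds through tubulin's tails, digest the microtubules with fresh subtilisin at 1–2 mg/ml for 60–75 minutes at 37 °C, then verify that this background is gone. Dynein binding survives the treatment.

5. Hold the partner constant, vary the fusion, and plot pelleted partner against pelleted fusion, since equal inputs give unequal occupancy. Run kinesin's motor domain on the same scaffold to rule out SRS binding. This readout comes from fluorescence microscopy, so validate it for pelleting.

6. Check any state preference using the whole motor domain, both without nucleotide and with ATP plus vanadate.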